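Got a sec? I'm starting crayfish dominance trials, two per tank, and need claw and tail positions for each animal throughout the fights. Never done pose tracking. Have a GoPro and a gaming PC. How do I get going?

I'd use DeepLabCut, which is free and trains well on an NVIDIA card. Mark both crayfish and use single-animal mode, since multi-animal mode drops points during contact and extra labeling barely helps. This is less certain in crayfish, so get a pilot working before running real trials.

1. Mount the GoPro directly overhead, using Linear mode, 1080p or higher, 60 fps, locked exposure and no stabilization.
2. Use shallow water, a plain contrasting floor and diffuse side lighting. Turn off bubblers, since ripples distort positions.
3. Paint a dot on each dried carapace, using the same two colors for every pair.
4. Film several pairs. Define separate points for each color (red_rostrum, blue_rostrum) at the rostrum, rear carapace, each claw's base and tip, mid abdomen and tail tip. Left and right always mean the animal's own.
5. Label about 200 varied frames, train, then correct the predictions and retrain. Expect to need 400 to 600 frames, around half showing contact.
6. Track a new fight, check each grapple for identity swaps and misplaced claws, and export the coordinates.

Interlocked claws will sometimes be hidden but still get coordinates, so discard low-confidence points and implausible jumps, leave long gaps as missing and score those bouts by hand in BORIS. If you need tail flip kinematics, shoot at 240 fps with more light. Without an NVIDIA card, train on Google Colab.

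Film a submerged ruler at claw height to convert pixels to millimeters.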